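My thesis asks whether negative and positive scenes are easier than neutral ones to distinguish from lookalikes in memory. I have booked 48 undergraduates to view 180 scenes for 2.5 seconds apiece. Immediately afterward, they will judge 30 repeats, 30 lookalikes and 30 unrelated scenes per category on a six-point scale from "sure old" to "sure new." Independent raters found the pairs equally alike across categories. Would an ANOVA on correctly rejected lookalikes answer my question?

It would leave the question open. "Sure new" can mean "I remember that kitchen, and this one differs" or "I remember no kitchen." Equally alike pairs still permit both routes.

1. Replace the scale with "old" (identical), "similar" (resembles a studied scene) and "new" (completely new), using scripted instructions. This is the essential change.
2. Run your repeated-measures ANOVA on P(similar | lookalike) − P(similar | unrelated), computed within each person and category.
3. Summarize recognition as P(old | repeat) − P(old | unrelated).
4. List P(new | lookalike) − P(new | repeat) for comparison only. Expect roughly 10–20%. It can favor neutral scenes even when your primary score favors emotional ones.
5. Tabulate every response. Lookalikes called old suggest confusion, lookalikes called new suggest failed retrieval, and repeats often called similar suggest uncertainty.
6. Get independent valence and arousal ratings for all images. Within each valence, compare high- and low-arousal halves with matched valence ratings.

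Direct evidence comparing response formats is lacking. To test their effect yourself, randomly assign participants to each format.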